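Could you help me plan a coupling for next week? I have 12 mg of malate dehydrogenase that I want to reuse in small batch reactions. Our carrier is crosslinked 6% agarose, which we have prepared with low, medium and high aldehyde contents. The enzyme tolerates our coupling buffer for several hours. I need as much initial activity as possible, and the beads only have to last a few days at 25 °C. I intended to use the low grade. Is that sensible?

Yes, begin with the low grade. Cutting back on reactive groups can backfire when the carrier is hydrophobic, as lignin is, because the uncovered backbone adsorbs protein and probably inactivates it. Your beads are agarose, which is hydrophilic and binds very little protein unaided. The space between aldehydes is therefore harmless, and the usual reasoning applies: fewer attachment points mean less chance of distorting the enzyme.

1. Assay your stock and measure its protein concentration to obtain the free specific activity. Remove any Tris or glycine, since their amines compete for aldehydes.

2. Equilibrate a small portion of the beads in coupling buffer. Offer a modest load, such as 1 mg of protein per gram, so that diffusion has less influence on the later assay.

3. Mix gently and sample the liquid periodically until its activity stops falling. Keep a tube of enzyme without beads alongside to confirm that it remains stable.

4. Calculate yield as (offered activity − supernatant activity) / offered activity.

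5. Stabilize the linkages and remove leftover aldehydes by your normal reduction, typically 1 mg/mL sodium borohydride for 30 minutes in alkaline buffer in a vented vessel. Wash thoroughly.

6. Assay a weighed sample of beads with good mixing and record units per gram. Divide by the milligrams bound per gram, then by the free specific activity, to obtain recovered activity.

7. Run several batches at 25 °C, checking that the beads remain active and that no enzyme appears in the liquid.

If the pilot supplies enough activity, couple the rest in the same way. Move to the medium grade only if binding is incomplete or the preparation fades too quickly. Extra bonds can improve stability, but a few days under mild conditions may not require them. You have no reason to add a coating.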